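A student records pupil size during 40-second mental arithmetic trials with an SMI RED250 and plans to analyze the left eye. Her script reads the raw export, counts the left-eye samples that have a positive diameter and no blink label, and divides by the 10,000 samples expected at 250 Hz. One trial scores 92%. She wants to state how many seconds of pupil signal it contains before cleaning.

Multiply the score by the duration: 0.92 × 40 gives 36.8 measured seconds.

Such a product can mislead when the percentage is SMI's own tracking ratio. That ratio does not count time labeled as blinking as lost, and long dropouts can receive the blink label. Here, however, the percentage comes from a direct count in the eye being analyzed, with empty and blink-labeled samples already left out. Any dropout has therefore lowered the score, whatever the software called it. The student can report 36.8 seconds without further correction.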